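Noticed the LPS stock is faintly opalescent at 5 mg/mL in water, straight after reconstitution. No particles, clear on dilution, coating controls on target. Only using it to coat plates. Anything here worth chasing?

No, faint opalescence is normal for LPS at 5 mg/mL. It is amphiphilic and forms aggregates in water that are large enough to scatter a little light. With no particles, clearing on dilution and coating controls on target, you can carry on using it as it is.

A few handling habits will keep the coating consistent:

- Bring the stock to room temperature and vortex it well before each dilution, so that you sample an even suspension.
- Freeze small aliquots at -20 °C to avoid repeated thawing and contamination of the main stock.
- Make coating dilutions fresh, since losses to tube walls matter most at low concentrations.

Don't filter or spin it to make it look clearer, because that can remove LPS and lower the concentration.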